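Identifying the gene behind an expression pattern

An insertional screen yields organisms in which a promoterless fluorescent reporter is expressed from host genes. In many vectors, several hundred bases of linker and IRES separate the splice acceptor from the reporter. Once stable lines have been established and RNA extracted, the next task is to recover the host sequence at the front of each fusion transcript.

Choose primer sites that a fluorescent transcript cannot lose. Priming beside the intended acceptor is attractive because it spares reverse transcriptase the folded IRES. However, a cryptic acceptor farther along can remove that entire region while preserving reporter expression. Amplification then fails or captures only a correctly spliced minority.

Perform 5' RACE from within the reporter's coding region, avoiding sequence common to other fluorescent markers. Prime cDNA synthesis 200–300 nucleotides beyond the start codon, then nest antisense PCR primers at 120–180 and 50–100. Keep short bands for sequencing, as bypass produces exactly such products.

In each sequence, locate the point upstream of the reporter where vector identity ceases, and map only the bases beyond it. A true splice joins a host donor to a position just after a vector AG. Verify the insertion's position and orientation in genomic DNA.

These primer positions are reasoned starting points, and the evidence for bypass comes from a single construct. Once sequencing shows that mature transcripts retain the region upstream of the IRES, priming there is reasonable.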